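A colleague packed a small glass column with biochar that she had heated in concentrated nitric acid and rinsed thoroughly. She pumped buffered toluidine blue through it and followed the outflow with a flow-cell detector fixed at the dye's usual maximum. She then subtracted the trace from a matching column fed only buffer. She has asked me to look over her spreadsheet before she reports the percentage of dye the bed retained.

That percentage could count escaping dye as retained. Even well-rinsed, nitric-oxidized biochar can release fragments that apparently bind dissolved dye, moving its band roughly 35 nm to longer wavelengths, away from the detector setting. The buffer-fed column corrects only for the fragments' own color. She should withhold the figure, scan fractions from both columns, subtract the matching blank spectra, and compare with the feed. If peak position and shape match, and dye added to blank effluent reads normally, she can calculate retention. If the band shifts, she should report that this detector cannot quantify it.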